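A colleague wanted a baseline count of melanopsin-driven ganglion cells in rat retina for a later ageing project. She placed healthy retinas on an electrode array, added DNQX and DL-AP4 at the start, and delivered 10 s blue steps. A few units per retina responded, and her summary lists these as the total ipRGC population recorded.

Her total probably represents mainly M1 cells. In mice, blockade misses roughly two thirds of candidates, whose melanopsin may only modulate synaptic drive. She should first record without drugs, comparing melanopsin-high and melanopsin-low steps that are matched for rat cones and both saturate rods. Extra late firing to the high spectrum, without a corresponding onset gain, qualifies a unit. So does responding under subsequent blockade. Either suffices, because the tests catch largely different cells. Mouse findings are mixed and transfer to rats is uncertain, so she should check against melanopsin staining and, ideally, melanopsin-deficient tissue.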